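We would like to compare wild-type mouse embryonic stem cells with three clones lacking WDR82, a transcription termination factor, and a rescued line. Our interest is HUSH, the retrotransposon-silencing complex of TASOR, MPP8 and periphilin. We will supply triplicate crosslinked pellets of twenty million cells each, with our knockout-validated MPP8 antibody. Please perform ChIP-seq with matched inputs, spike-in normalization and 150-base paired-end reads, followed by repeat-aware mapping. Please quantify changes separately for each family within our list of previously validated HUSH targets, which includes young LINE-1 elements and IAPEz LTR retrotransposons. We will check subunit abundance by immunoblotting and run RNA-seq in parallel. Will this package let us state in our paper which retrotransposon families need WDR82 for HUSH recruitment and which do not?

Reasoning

The claim concerns recruitment of a three-protein complex, while the measurement follows one subunit. Before weighing that, can I trust the MPP8 numbers? Spike-ins protect against a global loss being normalized away, and three clones plus a rescue make clonal artefacts unlikely. Young repeats map ambiguously, but long paired reads, matched inputs and family-level counting suit this question. Immunoblots will reveal whether WDR82 loss simply depletes HUSH proteins. I see no reason to object on those grounds.

Does MPP8 occupancy mean the same thing at every family, then? MPP8 has a chromodomain that binds H3K9me3, whereas periphilin binds nascent RNA and TASOR provides the scaffold. IAPEz elements carry dense H3K9me3, laid down through KRAB zinc-finger proteins, TRIM28 and SETDB1 largely independently of HUSH. Young LINE-1 elements rely more on transcription-coupled HUSH targeting. If WDR82 loss disrupted that targeting everywhere, MPP8 could fall at LINE-1 yet remain at IAPEz, held by the methyl mark. IAPEz would look WDR82-independent even if TASOR and periphilin had left.

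Would anything in the package catch this? Knockout validation shows that the antibody recognizes MPP8, but says nothing about its partners. Immunoblots measure abundance without location. RNA-seq could show IAPEz staying silent either way, because TRIM28 represses it separately. Even validated target status in wild-type cells does not establish what remains bound in the mutant.

As designed, the package should support statements about which families need WDR82 for MPP8 occupancy, but I would not yet use it to declare any family independent for HUSH recruitment. I am confident that the ambiguity exists, though unsure whether it will arise in these cells. I would add spike-in ChIP-seq for TASOR, with a validated antibody, across the same lines. Families that lose both proteins and regain them on rescue can be called WDR82-dependent, and those retaining both can reasonably be called independent. Where only MPP8 persists, the paper should report retained MPP8 binding with loss of the HUSH scaffold.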